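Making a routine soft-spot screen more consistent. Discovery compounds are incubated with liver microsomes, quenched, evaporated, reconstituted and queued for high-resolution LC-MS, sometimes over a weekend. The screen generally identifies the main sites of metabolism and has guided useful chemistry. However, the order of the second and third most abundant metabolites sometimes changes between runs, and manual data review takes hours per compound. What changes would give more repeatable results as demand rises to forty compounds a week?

I'd drop the evaporation step, fix the incubation conditions and automate the first pass of review. The swapping most likely reflects two metabolites of similar abundance, with handling variation tipping the order. Since MS response differs between metabolites anyway, report those within about twofold as one tier.

1. Quench and inject. Add two to three volumes of cold acetonitrile with internal standard, centrifuge, dilute the supernatant with water and inject 2 to 5 µL. This avoids drying losses and uneven redissolution. If sensitivity is inadequate, evaporate only partially.

2. Control the extent of turnover. Start with 3 to 5 µM compound, 0.5 mg/mL microsomes from one lot and 1 mM NADPH. Use existing clearance data to choose a time giving 20 to 40% parent loss, since secondary metabolism can reorder the products. Include a control without NADPH.

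3. Limit the wait. Keep sealed plates at 4 to 10 °C and inject within 24 hours, or freeze them at −80 °C until the instrument is free.

4. Run a reference compound with several known metabolites at both ends of each batch, and chart its metabolite ratios to catch drift.

5. Process with software such as MassMetaSite, Compound Discoverer or your vendor's equivalent, using fixed settings for control comparison and for summing adducts. Review only the top three to five metabolites above about 5% of total metabolite area, aiming for 15 to 20 minutes per compound. Check UV areas where possible, and leave assignments at the level of a molecular region unless chemistry needs more.

Before switching, take five previous compounds, including some that swapped, and incubate them in triplicate. Split each between the old and new preparations, then inject immediately and after 72 hours. Differences between preparations implicate drying, changes over time suggest instability or instrument drift, and scatter between replicates points to the incubation. If only close pairs still swap, treat both as soft spots and move on.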